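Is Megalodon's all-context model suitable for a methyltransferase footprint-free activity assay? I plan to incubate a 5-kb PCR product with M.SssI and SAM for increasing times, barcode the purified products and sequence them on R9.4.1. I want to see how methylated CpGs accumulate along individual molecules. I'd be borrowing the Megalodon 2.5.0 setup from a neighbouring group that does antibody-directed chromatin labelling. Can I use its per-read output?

Yes. Your only methyltransferase is M.SssI, which methylates cytosines in CpGs, and your substrate is a PCR product. There will be no 6mA on those molecules.

The known problem with this model arises when an adenine methyltransferase, specifically Hia5, has added 6mA to the DNA. That mark shifts the current, and on amplicons labelled in vitro the model's per-read CpG calls become little better than a guess. People with such reads should call CpGs with nanopolish or nanoHiMe. Sharing their software doesn't give you their problem, and on DNA without 6mA the model's CpG calls are excellent.

Use barcoding that involves no further PCR, so that the methylation survives. Run Megalodon against your amplicon sequence, save the per-read modification calls and keep the 5mC calls at CpGs. Apply one confidence threshold throughout. Your zero-time sample will show the false-positive background, and a fully methylated sample will show sensitivity, as in any such assay. Then plot the calls along each molecule for every time point, using the setup you've been offered.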